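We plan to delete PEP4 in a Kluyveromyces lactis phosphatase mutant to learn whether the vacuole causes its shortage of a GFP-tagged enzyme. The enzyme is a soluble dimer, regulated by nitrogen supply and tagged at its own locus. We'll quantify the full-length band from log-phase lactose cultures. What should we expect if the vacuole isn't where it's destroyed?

Your test assumes that the deletion takes away just one thing. But cellular jobs share machinery, so a second often fails with the first, which then gets all the credit. In mammary cells, a mutation meant to separate the regulator YAP from its partner TEAD also loosens its hold on SRF, making SRF-dependent responses seem to need TEAD.

Vacuolar proteases both destroy cargo and recycle amino acids. Without them, nutrient signaling may stop marking your enzyme for destruction elsewhere, so the band could recover either way, and you could blame the wrong compartment.

In Saccharomyces, deleting PEP4 can restore nearly normal levels with no sign of vacuolar entry. The signaling explanation is untested, and in your species the effect is only a suspicion. Stain the double mutant with CMAC and see whether the recovered enzyme lies inside vacuoles. In the mutant retaining Pep4, look for vacuolar fluorescence and free GFP near 27 kDa. Compare mobility across strains, with and without phosphatase treatment, for lost phosphorylation. Claim vacuolar degradation only with vacuolar accumulation and Pep4-dependent GFP release.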